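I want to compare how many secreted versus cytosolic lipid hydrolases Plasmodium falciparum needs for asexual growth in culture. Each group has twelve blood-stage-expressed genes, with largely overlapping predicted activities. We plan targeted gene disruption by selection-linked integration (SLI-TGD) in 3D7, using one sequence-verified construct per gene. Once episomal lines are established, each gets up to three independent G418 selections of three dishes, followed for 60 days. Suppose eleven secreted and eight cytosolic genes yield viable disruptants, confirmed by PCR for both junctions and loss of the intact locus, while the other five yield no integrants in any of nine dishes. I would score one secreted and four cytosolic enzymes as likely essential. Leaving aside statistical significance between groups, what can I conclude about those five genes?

For an empty dish to mean that a gene is essential, the plasmid has to be present, it has to integrate, and an integrant has to survive G418 if the gene is dispensable. Your episomal lines establish the first, and sequencing rules out a broken cassette. Nine dishes over 60 days also make bad luck or moderately slow growth poor explanations.

But all nine share one homology arm and one locus. Disruption needs a short arm near the start of the gene, and one that recombines poorly will do so every time. Resistance is then driven by the target's own promoter, and being expressed in blood stages doesn't tell us it is strong enough, for enough of the cycle, to protect against G418.

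Could secretion be a problem too, with a signal peptide dragging the resistance protein into the ER? The skip peptide should separate them, and eleven secreted successes rule out a general failure of that kind.

So do the nineteen successes vouch for the other five? They show that the method works, but each used a different arm and promoter. A technical failure rate of about one locus in five would produce your whole result with no essential genes, and nothing here measures that rate independently. Overlapping activities don't settle it either, though they do mean that individually dispensable enzymes could be needed collectively.

What's missing is evidence that these loci yield integrants when function is preserved. I'd test each with the same homology arm followed by a recodonised remainder of the gene, flanked by loxP sites in a DiCre line. Recovering integrants would show that targeting and selection work, and excision would then test the growth requirement directly.

Until then, report the five as refractory to disruption with these constructs. They are candidates for essentiality, but I wouldn't score them as one secreted and four cytosolic enzymes that the parasite likely needs.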